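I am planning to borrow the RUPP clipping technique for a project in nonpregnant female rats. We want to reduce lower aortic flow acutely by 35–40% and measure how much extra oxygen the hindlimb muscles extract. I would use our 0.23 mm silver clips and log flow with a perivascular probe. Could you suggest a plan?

Aortic flow recordings fall by about 85% when a clip that size goes on, despite RUPP's association with 35–40%. That holds for anesthetized Sprague-Dawley dams on gestational day 14 with ovarian clips; your nonpregnant animals need checking. Pilot roughly 0.43 mm, an informal starting size from RUPP practice. Under stable anesthesia, compare ten minutes of baseline flow with five minutes after clipping, and confirm steady flow in shams clipped on fat. Track blood pressure too. Widen the gap if you overshoot, and adopt whichever size meets your target.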